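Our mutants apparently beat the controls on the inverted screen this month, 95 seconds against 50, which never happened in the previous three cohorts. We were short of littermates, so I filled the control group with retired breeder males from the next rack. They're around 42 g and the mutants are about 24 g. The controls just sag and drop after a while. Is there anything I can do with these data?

You can keep the mutant data, but this comparison can't tell you anything about genotype. The controls are 75% heavier, and sagging then dropping is just what you'd expect from heavy males. They are also presumably older, with a different housing history and possibly a different background, and all of that is confounded with genotype.

As a rough check, multiply hang time by body weight, which is the usual holding impulse correction. That gives about 2,280 gram seconds for the mutants and 2,100 for the controls, so the apparent advantage essentially disappears. Do it per mouse if you want it for your records, but don't read it as evidence that the mutants are normal, since it doesn't correct for age and is distorted if animals reached the cutoff. Using weight as a covariate won't rescue things either, because the groups' weights presumably don't overlap.

The most useful thing now is to compare these mutants with the mutants in your previous three cohorts. If 95 seconds is typical, the controls explain the reversal. If it is unusually long, check their age and genotypes, and whether the mesh or handler changed. Look separately at any true littermates you did test, as even two or three will show whether the session ran normally. Earlier controls are useful context if clearly labelled as historical, but I'd leave the breeders out of any pooled analysis and state why.

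If you still have the mutants, retest them alongside wild types of the same age, sex and background, from related litters or bought in and acclimatised for a week or two. Weigh everyone that day, test blind, and give three trials with at least five minutes of rest, keeping your previous cutoff. Adding grip strength would help, since it doesn't require mice to support their own weight. If you can't get matched animals in time, rely on the first three cohorts, and next time accept a smaller control group or combine littermates across staggered batches.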